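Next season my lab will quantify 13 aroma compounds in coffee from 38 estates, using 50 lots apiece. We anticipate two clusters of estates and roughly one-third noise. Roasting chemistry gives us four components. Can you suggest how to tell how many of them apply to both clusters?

Analyze all estates together after standardizing within each. Begin with all four components' loadings tied across clusters, then refit with progressively more untied, charting explained variance. Avoid comparing independent fits, where even the most congruent rotation leaves about half of truly shared components beneath .95.

For simulated data, the joint approach usually counts correctly provided the total is known; without that, expect even odds. It sometimes merges components that are only alike. Stay with four, and accept as shared those still tied once further untying gains little.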